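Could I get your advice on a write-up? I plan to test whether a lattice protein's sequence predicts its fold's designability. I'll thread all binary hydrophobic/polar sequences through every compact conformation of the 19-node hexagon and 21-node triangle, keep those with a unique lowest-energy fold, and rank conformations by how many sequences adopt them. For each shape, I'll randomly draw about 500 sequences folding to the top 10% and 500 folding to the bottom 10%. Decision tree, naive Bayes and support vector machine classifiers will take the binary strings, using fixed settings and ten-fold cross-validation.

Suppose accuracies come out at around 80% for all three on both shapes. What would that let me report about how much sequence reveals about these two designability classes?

I picture myself as one of these chains, a fixed string of 19 or 21 hydrophobic and polar residues. I am threaded through every compact conformation and kept only if one gives me a uniquely lowest energy. Then I wait while the folds are ranked, and I am copied into a training or test set. Nothing happens to me during those waits and transfers, because the model has no kinetics or changing environment. When the classifier meets me, my fold and class are exactly as assigned, and it sees only my residues.

Could it separate me from other strings regardless of designability? A flexible classifier can memorise arbitrary training labels, but I am scored while held out, and the settings were fixed beforehand. With meaningless labels and balanced classes, it would get about 50%, give or take roughly two points. Reaching 80% would require an enormous artefact, and this procedure offers no source for one. Shuffling the labels would illustrate that baseline.

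Could a close relative in the training set give me away? Chains sharing my fold may resemble me, which could help somewhat. However, the sample spans whole deciles of conformations, and naive Bayes, which only combines evidence from individual positions, has little capacity to memorise many separate families. Its matching performance on both shapes favours a broad sequence signal. Holding out whole conformations would be needed only to claim the same accuracy on unseen folds.

I would therefore report that sequence alone distinguishes chains folding to the top and bottom designability deciles with about 80% cross-validated accuracy, against 50% by chance, consistently across three classifiers and two shapes. That is substantial predictive information, possibly including simple features such as hydrophobic content. The figure applies to balanced samples of uniquely folding sequences under this energy model, and it is neither an upper limit nor an estimate for intermediate folds or real proteins.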